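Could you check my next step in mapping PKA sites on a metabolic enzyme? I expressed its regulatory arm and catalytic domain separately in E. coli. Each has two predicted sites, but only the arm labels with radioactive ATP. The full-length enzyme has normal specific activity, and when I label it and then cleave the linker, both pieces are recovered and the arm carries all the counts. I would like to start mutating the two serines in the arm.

Go ahead with the arm. A blank bacterial fragment is doubtful when it is your only evidence about a region, because misfolding can hide sites that a shorter piece would reveal. You, however, also presented the catalytic domain to PKA within folded, active, full-length enzyme, and it took up no label there either. Misfolding of an isolated fragment cannot explain that result, so you have no need to subdivide the domain.

1. Change each arm serine to alanine in the full-length enzyme, and make the double mutant too.
2. Check that the mutants remain soluble and active.
3. Label them alongside the wild type, with kinase-dead and no-substrate controls, plus the tag alone if you use one.
4. Subtract background and divide each signal by the moles of substrate loaded.

If the double mutant falls to background, the single mutants will show how the label is shared. If signal remains, locate it by mass spectrometry. Then look for the same phosphorylation on enzyme isolated from cells.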